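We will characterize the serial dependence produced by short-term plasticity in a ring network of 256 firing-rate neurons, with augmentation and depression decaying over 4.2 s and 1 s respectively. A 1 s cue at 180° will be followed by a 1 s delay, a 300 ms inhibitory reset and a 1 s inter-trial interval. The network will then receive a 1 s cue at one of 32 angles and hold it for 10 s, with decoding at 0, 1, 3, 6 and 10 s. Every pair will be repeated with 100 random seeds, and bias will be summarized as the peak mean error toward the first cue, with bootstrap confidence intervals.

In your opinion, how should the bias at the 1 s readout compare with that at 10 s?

The reset silences the first activity bump but leaves its synaptic trace around 180°. Depression fades quickly, whereas augmentation persists, so recurrent connections there are relatively strong while the second cue is being remembered. That cue pins the new bump while it is on. Once it ends, a bump near enough to overlap the trace drifts toward 180°.

At the 1 s readout, about 3.3 s have passed since the first delay ended. Simple exponential decay leaves roughly 45% of the augmentation and 4% of the depression, so the bump has had only a second to drift and is still being pulled. By the 6 s and 10 s readouts, the old augmentation is down to roughly 14% and 5%. The bump also augments its own synapses, which helps anchor it. Drift therefore slows, but nothing restores the bump to the cued angle.

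Later readouts are also further from the previous trial, so could elapsed time explain any growth, independently of holding the memory? That would require the trace to become more attractive simply by ageing. Recovery from depression can do this early on, but it is nearly complete by the 1 s readout, after which ageing weakens the pull. With the inter-trial interval fixed, further growth reflects displacement accumulated while the bump is held.

The attractive bias should be smaller at 1 s than at 10 s, rising over the first several seconds and then approaching a plateau.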